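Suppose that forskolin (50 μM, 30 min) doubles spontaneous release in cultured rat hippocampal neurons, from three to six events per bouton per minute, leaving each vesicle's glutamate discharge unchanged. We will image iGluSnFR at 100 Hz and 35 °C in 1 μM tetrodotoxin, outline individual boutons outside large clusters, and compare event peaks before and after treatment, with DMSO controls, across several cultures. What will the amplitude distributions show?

The first thing I would check is whether extra release makes flashes overlap, so that two vesicles read as one large event. At six events per minute, with a generous 50 to 100 ms window in which two flashes might merge, roughly 0.5 to 1% of events would be doubles, about twice the baseline fraction. Even a couple of contributing neighbours would raise that to only a few percent. Shifting the median would take far more overlap or synchronized fusion, which is unlikely with spikes blocked and large clusters excluded.

The reagents could also act on the reporter. Forskolin at 50 μM affects glucose transporters and some potassium channels as well as raising cAMP, but the sensor faces a buffered bath, which largely shields it from intracellular metabolic and pH changes. Doubling such sparse release should add too little ambient glutamate to occupy it appreciably. The DMSO, typically 0.1 to 0.5%, is matched in your controls, and tetrodotoxin is present throughout.

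Illumination is the likelier source of a small shift, because bleaching can reduce peaks and hide the weakest events in the second recording. Using ΔF/F against a local baseline limits this, and identically imaged DMSO controls will show what remains.

You should therefore see about twice as many events with essentially the same, probably right-skewed, amplitude distribution. Normalized histograms and cumulative curves should nearly superimpose, and each bouton's after-to-before ratio of median peaks should lie near one, or match any slight decline in the DMSO controls.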